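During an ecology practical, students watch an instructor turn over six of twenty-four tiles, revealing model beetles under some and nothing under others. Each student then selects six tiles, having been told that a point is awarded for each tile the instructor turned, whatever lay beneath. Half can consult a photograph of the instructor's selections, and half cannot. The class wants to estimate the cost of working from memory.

Exact copying can masquerade as forgetting only when copying loses points.

Question 1: When would group averages mislead?

They can mislead when the goal is finding rewards. Hiding the demonstration may lead some adults to repeat even its failures, so each person's strategy needs classifying first.

Question 2: Does that concern apply here?

It does not. Points come from matching the instructor, so repeating empty tiles is correct.

Question 3: What should the class calculate?

They should subtract the mean score without the photograph from the mean with it, attach a confidence interval, and interpret it as a memory cost.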